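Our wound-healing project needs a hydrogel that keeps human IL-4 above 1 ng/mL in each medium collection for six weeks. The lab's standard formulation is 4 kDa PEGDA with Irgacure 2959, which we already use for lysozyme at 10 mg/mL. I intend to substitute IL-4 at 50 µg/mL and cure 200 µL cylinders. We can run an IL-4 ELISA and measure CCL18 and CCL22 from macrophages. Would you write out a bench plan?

The substitution is the part to change. Dilute IL-4 that goes through photocuring can give less than 2% detectable release. The likely cause, although unproven, is that radicals alter or attach a limited quantity of protein. Your lysozyme is so abundant that you would never notice. Make empty cylinders and let IL-4 diffuse in afterwards.

1. Warm PBS to 70 °C, protected from light, to dissolve 0.5% w/v Irgacure. Cool it before adding 10% PEGDA and 5% 3-sulfopropyl acrylate potassium salt (SPAK). SPAK's negative charge retains IL-4, and without it output drops steeply within days.
2. Exclude oxygen and cure this protein-free mixture at 365 nm for ten minutes.
3. Leach each cylinder in 10 mL PBS at 37 °C for five days, allowing room for swelling.
4. Sterilise now, while there is no cytokine to harm, and follow with three rinses.
5. Offer each cylinder 1 mL of IL-4 at 2 µg/mL for 24 hours at 37 °C. Incubate an identical solution without gel.
6. Assay both solutions and any subsequent rinses. Uptake equals 2 µg minus the recovered IL-4 and the background loss in the gel-free tube.
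7. Place each cylinder in 4 mL of medium containing serum. Make complete changes at 2, 4 and 6 hours, each day until day five, and at intervals of two to five days through week six.
8. Compute cumulative fractional release as Σ(concentration × collected volume)/uptake. Also judge every collection against your 1 ng/mL target. Tune the dose through the loading solution and the duration through SPAK.
9. Measure CCL18 and CCL22 after giving macrophages week-six medium, concentration-matched fresh IL-4 or unloaded-gel medium.

Expect a few ng/mL in the later weeks, which makes your target plausible. That expectation applies to collected medium in vitro, so direct cell contact or use in a wound needs its own testing.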